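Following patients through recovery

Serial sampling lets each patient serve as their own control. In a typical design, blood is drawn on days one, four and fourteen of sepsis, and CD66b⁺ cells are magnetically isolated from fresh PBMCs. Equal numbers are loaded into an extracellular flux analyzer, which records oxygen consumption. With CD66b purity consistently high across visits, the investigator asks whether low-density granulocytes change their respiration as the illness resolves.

Each well's reading is the sum of contributions from all the cells that the beads captured. In sepsis, these can belong to two lineages. Granulocytic cells are CD66b-high CD14⁻CD15⁺ and resemble granulocytic myeloid-derived suppressor cells (PMN-MDSCs). Monocytic cells are CD66b-low CD14⁺CD15⁻ and, if HLA-DR is low, resemble M-MDSCs. Both register as CD66b-positive, so purity can hold steady while their balance shifts. Because monocytes rely more on mitochondrial respiration than mature neutrophils do, such a shift can look like metabolic recovery. Pairing samples within a patient does not remove it.

The essential safeguard is to measure CD14 at every visit. Stain cells on both sides of the selection step with a panel covering viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Display live single cells as CD66b versus CD14, with scatter boundaries wide enough for monocytes. Fluorescence-minus-one controls locate the positive thresholds, while the visible clusters determine where dim ends and bright begins. CD15 serves only as support, because its separation can be weak in sepsis. Tabulate both subsets for each patient and day.

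A claim about granulocytes requires further purification. Either sort the CD66b-high CD14⁻ population or remove CD14⁺ cells ahead of selection and verify the outcome, using the same procedure throughout. Otherwise, describe the material as CD66b⁺ cells enriched from PBMCs and state its composition. For visits lacking subset counts, acknowledge that both lineages may be present. An unqualified MDSC label requires demonstrated T-cell suppression, and a suppressive mixture leaves the active subset unknown.

If companion samples are sequenced, a monocytic fraction f with relative RNA yield r supplies fr/(fr + 1 − f) of the RNA, usually more than its share of cells. Examine whether VCAN and CSF1R follow f and whether time effects withstand adjustment for it.

Support for this mixture is still limited, and its frequency and mechanism are unsettled. Inspect double-positive events by imaging for attached neutrophils, and check afresh before extending the conclusion to other kits, other diseases, healthy donors or pellet granulocytes.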